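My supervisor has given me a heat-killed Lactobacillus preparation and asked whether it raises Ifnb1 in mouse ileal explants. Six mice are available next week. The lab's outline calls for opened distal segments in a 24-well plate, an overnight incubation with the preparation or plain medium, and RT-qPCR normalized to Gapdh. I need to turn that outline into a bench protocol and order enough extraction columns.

The essential step is to recover the solids from each well's medium and extract them as a separate RNA sample. By morning, many villi will have detached, and an Ifnb1 response could be confined to them. The leftover segment might show nothing while its yield and Gapdh look perfectly healthy.

At dissection, I will separate 1-cm segments with a Peyer's patch from those without. Villi from the former can react more strongly, so an unmatched pair could distort the treatment effect. Every mouse will contribute one treated and one untreated segment of both types. That makes 24 wells and 48 columns.

At collection, the plate goes on ice. I will give each segment a gentle cold PBS rinse, draw off all its medium with a wide-bore tip, and wash the empty well. All three liquids go into one tube for five minutes at about 500 × g and 4 °C. The supernatant gets frozen for protein measurements, and the pellet gets lysis buffer straight away. Any pellet wash means another spin. The segment is homogenized on its own.

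Combining the lysates would save columns, but if villi supplied a tenth of baseline Ifnb1 and rose fourfold, I would see only 1.3-fold overall.

I will calculate ΔCq as Ifnb1 Cq minus Gapdh Cq, then 2^−(treated ΔCq − untreated ΔCq), keeping fractions and segment types distinct and counting each mouse once per comparison.

The spin has not been validated, so I will first examine a practice pellet for villi and extend the time if fragments are still floating. Treatment might affect shedding or survival, which means comparing pellet RNA amount and quality across groups. I also need to assay every fraction, since some stimuli act mainly in the patches. Only if they all show nothing will I move to shorter incubations and test the preparation's activity.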